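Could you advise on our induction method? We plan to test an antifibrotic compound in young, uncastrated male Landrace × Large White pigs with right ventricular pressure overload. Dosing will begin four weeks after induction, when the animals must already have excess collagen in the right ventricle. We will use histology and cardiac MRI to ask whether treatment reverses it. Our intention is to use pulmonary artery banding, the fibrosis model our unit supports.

Go ahead with banding. Long silk suture, embolized by itself in three weekly sessions, is useful when such pigs need persistent proximal obstruction and severe pulmonary hypertension. However, it does not produce right ventricular fibrosis by four weeks, and your compound needs existing scar to act on at that point. High pressure alone would leave you nothing to reverse.

Band the animals under your normal procedure, document fibrosis at the pretreatment assessment, and then randomize them to compound or vehicle, with collagen scored blind to treatment.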